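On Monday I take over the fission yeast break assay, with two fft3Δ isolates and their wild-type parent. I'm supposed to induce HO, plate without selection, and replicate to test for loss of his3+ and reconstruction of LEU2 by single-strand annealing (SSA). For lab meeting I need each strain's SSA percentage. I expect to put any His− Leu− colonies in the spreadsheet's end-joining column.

That column would mislead everyone. Most or all fft3Δ double negatives bear the SSA product, so I'd be presenting a false pathway shift.

I must save the master plates, restreak 10–20 representative double negatives per strain, and sequence across LEU2 and the HO site alongside parental and Leu+ controls. The share with LEU2 rebuilt and the intervening stretch deleted, multiplied by the double-negative total, gets added to my SSA count. Anything that won't amplify remains unassigned. I'll enter a clone under end joining only after reading that junction.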